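A microbiologist feeding benzene and nitrate to a diluted community would naturally take rising nitrite as evidence of benzene breakdown. Early on, however, nitrite can accumulate with the benzene untouched, probably because other organisms consume the medium's vitamins first.

Similarly, weighing the calcium precipitate from a mild seaweed extract overstates alginate, because other polysaccharide comes down too. In each case, one contributor receives credit for a shared total.

**Exercise**

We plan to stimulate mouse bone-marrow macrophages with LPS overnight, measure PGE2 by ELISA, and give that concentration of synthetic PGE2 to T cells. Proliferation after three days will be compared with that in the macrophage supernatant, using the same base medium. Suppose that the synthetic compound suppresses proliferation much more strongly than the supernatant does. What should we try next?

**Solution**

The supposedly matched dose rests on converting a mixture's signal into an amount of one substance. If other substances register, the pure copy will be too concentrated. The ELISA corresponds to the nitrite or pellet weight, and related lipids to the vitamins or extra polysaccharide. We might invent a factor that protects T cells when we have simply overdosed the comparison.

PGE2 ELISAs can give notably higher values than LC-MS/MS on activated macrophage supernatants, probably because the antibody binds other cyclooxygenase products. Experience is mixed across laboratories, so check before blaming the kit.

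Assay paired, snap-frozen aliquots by both methods. For LC-MS/MS, add 2–3 ng of PGE2-d4 per mL before extraction and verify separation from PGD2. Repeat the experiment at that concentration, taking 1 ng/mL as 2.84 nM. Without access to the instrument, treat the ELISA as a relative readout and titrate downward in threefold steps across a hundredfold range, claiming no matched dose.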